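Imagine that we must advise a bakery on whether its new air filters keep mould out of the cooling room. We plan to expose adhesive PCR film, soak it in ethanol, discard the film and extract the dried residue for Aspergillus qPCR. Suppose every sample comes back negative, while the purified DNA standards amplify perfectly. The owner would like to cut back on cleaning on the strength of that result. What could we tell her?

Notice that the film went into the bin before anything was lysed. That solvent procedure can lose the entire signal, so a mouldy room could give these same negatives. Perhaps solvent and glue disrupt purification, or perhaps spores stay on the film or tube. We don't know. Our standards skipped those steps and cannot vouch for them.

We need fresh samples, and this time we bead-beat the film itself. The evidence is limited, but with Microseal 'B' and PowerSoil Pro, dried-on Aspergillus can yield about as much DNA as spores alone. Other adhesives can disappoint even when they look unharmed.

So first dry about 10,000 spores onto each of three pieces, beat them, and compare them with film-free spores, including a blank film. Add known DNA to an aliquot of each extract, and dilute or clean and retest any that amplify late. Require recovery within about twofold, confirmed at the load we expect. Even then, don't count on detecting fewer than about 100 spores per piece.

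We tell the owner to keep cleaning until we have sampled again.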